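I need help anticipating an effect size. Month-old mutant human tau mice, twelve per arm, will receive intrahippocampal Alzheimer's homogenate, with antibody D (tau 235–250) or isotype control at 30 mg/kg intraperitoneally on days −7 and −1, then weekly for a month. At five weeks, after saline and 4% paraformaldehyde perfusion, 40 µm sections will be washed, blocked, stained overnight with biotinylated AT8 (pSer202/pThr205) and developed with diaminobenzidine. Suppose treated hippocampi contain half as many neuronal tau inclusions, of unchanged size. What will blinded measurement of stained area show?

Let's imagine that we get the wrong effect size despite clean controls, and work backwards. One thing the isotype arm cannot reveal is antibody D sitting on tau and obstructing AT8. The epitopes are distinct, with about 30 residues between them, so interference is conceivable but direct competition is not expected. More decisively, only roughly 0.1% of the circulating antibody concentration reaches the brain, and much less reaches the neuronal cytoplasm where the inclusions sit. To shrink their stained area appreciably, D would have to cover much of that densely packed tau. Saline perfusion and fixation also leave little free antibody to bind after sectioning. We can consider substantial masking unlikely.

Could we instead be staining the treatment antibody itself? That would be a concern with an anti-mouse secondary, particularly around the injection track. Here AT8 is directly biotinylated and detected through its biotin, so neither the dosed antibody nor endogenous IgG should generate signal.

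Finally, we should ask whether area follows inclusion number. Overlap within a 40 µm section can compress a difference, and AT8-positive neurites contribute area alongside cell bodies. As a rough illustration, if a fifth of the control signal were unaffected by treatment, halving the rest would leave 60% of control. Hiding the effect would require nearly confluent staining or a dominant unchanged signal. These mice are only a little over two months old, so spontaneous pathology should be low, and seeded neuritic staining will probably fall along with the inclusions.

We should therefore expect the treated hippocampi to show about half the AT8-stained area of the isotype controls. Overlap and background may make the measured reduction slightly less than 50%, but it should reflect the real reduction in inclusions.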